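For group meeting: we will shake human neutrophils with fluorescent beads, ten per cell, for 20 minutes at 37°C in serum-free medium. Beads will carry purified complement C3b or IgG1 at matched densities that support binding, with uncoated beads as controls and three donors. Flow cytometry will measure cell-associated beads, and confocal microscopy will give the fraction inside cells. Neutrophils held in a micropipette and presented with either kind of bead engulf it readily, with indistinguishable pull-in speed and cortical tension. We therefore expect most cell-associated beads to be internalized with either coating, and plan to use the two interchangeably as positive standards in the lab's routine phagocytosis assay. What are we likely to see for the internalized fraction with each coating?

The internalized fraction depends on how often binding leads to engulfment. Both coatings support binding at matched densities, uncoated beads measure nonspecific sticking, and confocal imaging separates inside from outside. Twenty minutes at 37°C is ample for uptake once it has been triggered. The remaining issue is whether both coatings supply that trigger.

IgG1 clusters Fcγ receptors, which signal directly for actin assembly and engulfment. C3b binds mainly CR1, which on resting neutrophils tethers particles well but drives ingestion poorly without additional activation. Serum-free medium supplies neither a source of C5a nor the factor I that converts C3b to iC3b, the preferred ligand for CR3. Equal coating density therefore does not imply an equal ingestion signal.

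The micropipette result appears to answer this concern, since both beads are engulfed. However, those cells are aspirated, deformed, in contact with glass and deliberately held against a bead. That handling sustains contact and may supply the activation that complement receptors need. Matching pull-in speed and cortical tension show that the mechanics are similar once engulfment starts. They do not show that it starts equally often in freely suspended cells.

Shaking and cell isolation could cause some priming, but brief collisions cannot be assumed to reproduce pipette handling, and incidental priming would vary between preparations. Flow cytometry could conceal the difference, because attached and ingested beads both count as cell-associated.

The expectation is therefore that most cell-associated IgG1 beads will be inside, while C3b beads will show a substantially lower internalized fraction, probably a minority, with many remaining on the surface. Exact values cannot be predicted and may vary by donor. Run the planned comparison with IgG1 as the positive phagocytosis standard, and treat C3b as a binding control unless the confocal counts show comparable uptake in the shaken assay.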